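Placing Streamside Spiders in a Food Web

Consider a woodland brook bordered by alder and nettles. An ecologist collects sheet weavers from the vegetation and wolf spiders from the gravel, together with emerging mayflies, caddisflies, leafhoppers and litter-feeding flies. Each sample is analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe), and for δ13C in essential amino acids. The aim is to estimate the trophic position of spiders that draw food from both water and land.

Trophic position (TP) is read from Δ = δ15N_Glx − δ15N_Phe, which normally grows by 7.64‰ per transfer. The transfer into a spider appears to contribute only 1.89‰, perhaps owing to external digestion and guanine storage. Treating all transfers alike therefore understates spider TP by about 0.75. Since earlier transfers remain normal, only the last is handled separately:

TP = 2 + (Δ − β_mix − 1.89) / 7.64

The producer value is β_mix = 3.4f − 8.4(1 − f), where f is the proportion of protein originating in algae rather than C3 plants.

Begin by estimating f for each spider from its carbon data. An error of 0.1 costs about 0.15 in TP. Verify that aquatic prey really depend on algae, since a caddisfly raised on alder litter counts as terrestrial.

Then apply the equation. For a hypothetical spider with f = 0.5 and Δ = 9.0‰, β_mix is −2.5‰ and TP is 3.26. The standard equation would return 2.51.

Insects take that standard form, TP = 1 + (Δ − β_mix) / 7.64, with their own f. Never calibrate the baseline by fixing them at 2, which would erase real omnivory and microbial steps.

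The spider constant is weakly established and was not derived from web builders. To test it, take spider Δ minus the Δ of the lowest prey within each channel, whether algae, living plants or litter. The result is an imprecise upper limit, because it includes any intermediate consumers. Results well short of 7.6‰ weigh against normal enrichment.

Next, propagate error from f, the measurements and the constants. The standard deviations are 1.39‰ for spider enrichment, 0.6‰ for normal enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

Last, confirm that spiders lie about one level above their diet-weighted prey. The equation allows for one spider transfer, so predation among spiders is undercounted. Its constant should not be used for other predators or bulk δ15N.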